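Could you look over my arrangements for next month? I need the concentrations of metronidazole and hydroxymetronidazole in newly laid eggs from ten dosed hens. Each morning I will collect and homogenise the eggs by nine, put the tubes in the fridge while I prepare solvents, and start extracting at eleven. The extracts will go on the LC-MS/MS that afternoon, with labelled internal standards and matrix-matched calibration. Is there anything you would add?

Your arrangements are sound. The storage problem with these compounds arises when homogenised egg waits in a refrigerator for weeks, with a month typically removing more than half the drug and about three quarters of the metabolite. Your tubes will be there for about two hours and will be extracted on the day of collection. That leaves too little time for the loss to matter, so you need no freezing step or storage trial.

Here is how I would run each day:

1. Homogenise each egg thoroughly, cleaning the blender between eggs, and chill the capped tubes as planned.
2. At eleven, remix and weigh the test portions, add the labelled standards, and extract by your normal procedure.
3. Include blank egg and fortified controls, and run them with the calibrators that afternoon.
4. Apply your usual criteria for identification, recovery and quantification.

Report the measured values as the concentrations at collection, and report non-detects in the ordinary way, as below your detection limit.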